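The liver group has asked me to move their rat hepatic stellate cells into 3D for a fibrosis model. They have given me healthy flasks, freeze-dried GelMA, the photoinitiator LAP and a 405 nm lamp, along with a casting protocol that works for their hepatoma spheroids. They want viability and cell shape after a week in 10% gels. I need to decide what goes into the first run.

Success with spheroids tells me little about stromal cells. LAP and light together can kill pancreatic stellate cells at doses considered gentle, probably through the radicals that set the gel. Liver cells might be just as sensitive. An antioxidant in the mixture could hinder gelation, so I will load the cells with N-acetylcysteine (NAC), a scavenger and glutathione precursor, and wash away the excess.

1. I will make 1 M NAC (163 mg/mL) in water and bring it to pH 7 with sodium hydroxide.
2. Just before harvest, half the flasks will get 5 mM NAC in medium for two hours at 37 °C. This is the essential step, and a higher concentration can protect less well.
3. I will wash three times with PBS, then detach and pellet the cells.
4. I will resuspend them at one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. That is a tenth of the common 0.1% w/v.
5. I will crosslink promptly and culture in ordinary medium. Dose is irradiance multiplied by time, so 5.5 mW/cm² for 120 seconds gives 660 mJ/cm². From there, I will find the least LAP and light that give the required stiffness.
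6. On day 7, I will image a live/dead stain, then digest spare gels in 3 mg/mL collagenase for 30 minutes for annexin V/propidium iodide cytometry.
7. I will compare ACTA2, CTGF, IL6 and LIF expression with monolayers to look for unintended activation.

I hope to see connected, star-shaped cells. Round ones may be dying, so I cannot call them quiescent from shape. If losses are heavy, gel-free wells given nothing, light, LAP or both will separate photochemical damage from matrix effects. Protection is only partial in pancreatic cells, and my untreated flasks will show whether it carries over to liver cells.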